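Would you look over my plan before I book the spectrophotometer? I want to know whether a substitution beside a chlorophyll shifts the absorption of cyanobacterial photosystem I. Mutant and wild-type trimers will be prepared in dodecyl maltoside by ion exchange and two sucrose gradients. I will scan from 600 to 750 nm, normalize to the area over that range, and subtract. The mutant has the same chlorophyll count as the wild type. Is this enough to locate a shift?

Yes, your plan is enough. Preparations like these can differ in loosely bound carotenoid, which mimics a mutation effect at 350–520 nm and calls for another gradient when that region is being interpreted. Your scan and normalization both lie between 600 and 750 nm, where these carotenoids do not absorb, so any imbalance contributes nothing. Take the trimers from the second gradient, scan them in matching buffer, normalize as planned and subtract wild type from mutant. Read a loss on the short-wavelength side paired with a gain on the long-wavelength side as a red shift.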